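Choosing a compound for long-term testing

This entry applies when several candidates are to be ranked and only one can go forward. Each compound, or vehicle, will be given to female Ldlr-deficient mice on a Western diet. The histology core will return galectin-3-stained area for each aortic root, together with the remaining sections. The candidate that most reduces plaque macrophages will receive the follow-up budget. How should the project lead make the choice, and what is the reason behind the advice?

Hold the ranking until CD68 has been measured. Galectin-3 (Mac-2) leaves many CD68-positive plaque cells unlabeled, particularly in advanced lesions, and treatment can change the share, as pravastatin does in mice. A compound that reduced CD68-positive cells while raising the labeled share could wrongly finish last.

The mismatch is established in brachiocephalic plaques of fat-fed male Apoe-deficient mice, aortic plaques of cholesterol-fed rabbits and human coronary plaques. It is not established for roots, females or Ldlr deficiency, so these steps also test your model.

1. Label remaining sections from every arm for both markers, with a nuclear dye and matched IgG controls. This lets you assign signal to cells and recognize background.
2. Score the entire plaque in three to five sections per animal, so that field selection does not decide the winner.
3. Compare each compound with vehicle on CD68 content and, separately, on double-positive cells divided by CD68-positive cells. This matters most, because galectin-3 alone blends the two quantities.
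4. Look for CD68 in cells with smooth muscle actin. Smooth muscle cells can gain CD68, which keeps it from being a guaranteed macrophage total. They can also lose actin, so establishing their origin takes lineage tracing.
5. Accept the core's readout as a proxy only if the positive fraction is high and alike in all arms, and few galectin-3-positive cells lack CD68.

Why cells lack the marker is unsettled. They may be macrophages that have lost it, since MMP12 cleaves galectin-3 in vitro and many human macrophages grown with GM-CSF lack it. They may instead derive from smooth muscle, although staining of advanced mouse and human plaques shows no sign of that.

The ranking is at risk under either explanation. Choose on CD68 content, present the positive fraction alongside it, and name both markers in the funding decision.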